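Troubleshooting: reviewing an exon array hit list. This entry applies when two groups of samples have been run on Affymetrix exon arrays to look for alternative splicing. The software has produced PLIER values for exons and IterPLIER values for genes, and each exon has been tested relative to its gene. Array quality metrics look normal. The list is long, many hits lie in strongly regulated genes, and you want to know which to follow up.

**Check first.** Plot the splicing index, the log2 exon change minus the log2 gene change, against the gene change. The cloud should be flat. Suspect the summarization if it slopes downward, with nearly all hits skipped in up-regulated genes and included in down-regulated ones.

**Likely cause.** IterPLIER exaggerates expression changes relative to PLIER, probably because it favors bright probesets. Subtraction leaves a remainder opposite in sign to the gene's change, which passes for splicing. Neither expression filters nor tighter significance cutoffs cure this.

**Remedy.**

1. Recompute both levels with `apt-probeset-summarize -a rma`, using `-s` for core probesets and `-m` for core meta-probesets. Do not log the output again.
2. Include `-a dabg` and antigenomic background probes in the exon run. An exon is present when p < 0.05 in at least half a group's samples.
3. Retain uniquely hybridizing exons present in either group, from genes with at least half their exons present in each.
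4. Retest the per-sample exon minus gene values and redraw the plot.

**Limit.** RMA is not proven more accurate for single events, so verify hits by RT-PCR.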